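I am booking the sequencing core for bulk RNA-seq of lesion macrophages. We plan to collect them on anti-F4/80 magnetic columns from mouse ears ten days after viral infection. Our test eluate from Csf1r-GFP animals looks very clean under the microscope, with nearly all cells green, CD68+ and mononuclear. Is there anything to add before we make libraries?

Run some eluate on a cytometer with CD11b, Ly6C and the Ly6G antibody 1A8. Your column can capture F4/80+Ly6G+ cells that pass all your microscope checks but probably do not arise from monocytes. By day ten they may be the majority, and bulk sequencing would blend their transcripts with those of macrophages.

If they are rare, proceed. Otherwise, sort Ly6G− and Ly6G+ singlets into separate libraries, naming the latter by phenotype. Checking both fractions in separate CX3CR1 reporter mice would strengthen the assignment, since the Ly6G+ fraction should be negative.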